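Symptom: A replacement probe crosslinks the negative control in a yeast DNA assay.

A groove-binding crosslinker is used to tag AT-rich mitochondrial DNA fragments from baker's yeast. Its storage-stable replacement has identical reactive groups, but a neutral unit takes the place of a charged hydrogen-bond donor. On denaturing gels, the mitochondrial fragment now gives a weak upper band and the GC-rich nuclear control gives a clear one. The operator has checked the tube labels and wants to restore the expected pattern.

Likely cause: The replacement may really prefer the control. A positively charged donor can hold a probe in an electronegative AT-rich minor groove while keeping it away from guanine amino groups. Deleting the donor removes both the attraction and the barrier. The remaining scaffold then determines the preference, which may run the opposite way. Adding more probe can darken the target band without restoring selectivity.

Use the following checks.

1. Replace the long fragments with matched short duplexes, each containing only one candidate site. Multiple or overlapping sites can exaggerate yield.
2. Include the original target and variants with one or two GC pairs at the center, the reacting positions and the flanks. Single changes alone may miss an exclusion.
3. Run old and new probes across this set at the same pH and salt concentration, alongside untreated DNA. Set a subsaturating exposure for each using whichever duplex it crosslinks best.
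4. Divide the crosslinked band intensity by the combined crosslinked and uncrosslinked intensities. Compare the order of substrates within each probe, since equal concentrations need not deliver equal active doses.
5. Determine which bases react. For heat-labile purine adducts, depurinate with heat, cleave with piperidine and size the fragments. Examine weakly crosslinked samples too, because attachment to one strand produces no crosslink band.
6. Measure the mass added to the intact duplex and compare it with the proposed adduct. Isomers will be indistinguishable.

Remedy: If the new probe ranks sites differently or attacks different bases, return to the original for mitochondrial tagging. A valid substitute must also spare the sites that the original spares.

This explanation rests on limited evidence from another compound, and structural reasoning accounts better for tolerating GC than for preferring it. Let the panel decide, particularly if the altered unit may point away from the DNA.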